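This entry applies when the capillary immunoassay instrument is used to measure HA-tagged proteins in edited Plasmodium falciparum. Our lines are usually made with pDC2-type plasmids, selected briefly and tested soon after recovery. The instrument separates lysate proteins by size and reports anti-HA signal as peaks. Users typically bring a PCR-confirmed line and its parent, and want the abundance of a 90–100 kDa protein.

An anti-HA peak includes every HA-bearing protein of that size. Cas9 from these plasmids can carry 3xHA and persist, appearing on blots near 168 kDa and sometimes 95 kDa. The smaller species is a presumed fragment with limited supporting evidence, and apparent sizes can shift in capillaries.

1. Check the plasmid map, because untagged or differently tagged Cas9 cannot contribute.
2. Include a stage-matched line expressing the same Cas9 and no other HA protein. This is the essential control, since the parent lacks Cas9 and makes its peaks look specific.
3. Require a full-length Cas9 peak in that control, because a line that has lost Cas9 cannot reveal fragments.
4. Inspect the whole trace, since full-length Cas9 in your sample warns of possible overlap.
5. Integrate only peaks absent from both controls, because shared signal inflates abundance. For floxed genes, also require loss after PCR-confirmed excision.
6. If peaks merge, switch to a target-specific antibody, another tag or a verified Cas9-free clone, because the combined area cannot be assigned to your target.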